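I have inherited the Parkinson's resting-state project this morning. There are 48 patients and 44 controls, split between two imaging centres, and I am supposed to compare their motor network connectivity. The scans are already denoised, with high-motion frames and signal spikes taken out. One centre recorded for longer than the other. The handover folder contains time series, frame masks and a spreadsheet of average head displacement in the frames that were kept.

What would that spreadsheet miss? A patient with occasional bursts of movement could lose half the scan and still have an ordinary average. Their connectivity could be noisy or biased even if my check against mean displacement passed.

I need two more columns from the masks: number of frames removed and fraction kept. Taking each centre separately, I will correlate all three columns with every connection, then shuffle each column across people to generate null correlations. Each observed density should share more than 95% of its area with its null.

If even one misses, I will go back to the denoising and images. Unusable scans go, as do extreme outliers: motion above Q3 + 3 × IQR or fraction kept below Q1 − 3 × IQR. Raw counts would unfairly penalise the longer recordings. Then I retest all three.

The patient comparison waits until this is settled, and both sets of overlaps go in the report. The 95% line is only a convention, so passing will not guarantee any particular motor connection.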